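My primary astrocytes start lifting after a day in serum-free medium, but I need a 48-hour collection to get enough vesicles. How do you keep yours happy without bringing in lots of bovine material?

I'd switch to a defined astrocyte medium, since plain DMEM gives them little support after serum withdrawal. Try 1:1 Neurobasal and DMEM with glutamine, pyruvate, N-2 and 5 ng/mL HB-EGF. Skip B-27, which contains BSA. Growth factors can alter vesicle cargo, so keep the recipe constant across groups.

Weak attachment is the next suspect. Coat with 50 µg/mL poly-D-lysine, rinse well, then add 5 µg/mL laminin. Start collecting at about 80% confluence, because crowded monolayers peel. The changeover can also stress them, so step serum down from 10% to 5% to 1% over three days, then wash twice gently with warm medium instead of calcium-free PBS.

Compare old and new medium, with and without laminin, in one 12-well plate. Live cells lifting in sheets point to attachment, while rounded, dying cells point to the medium. Becoming more stellate is normal. Aim for about 95% viability at 48 hours, counting floaters, since dying cells contaminate the prep.

If they still lift, pool two 24-hour harvests, keeping the first at 4°C after clearing at 300 g and 2,000 g. The last resort is 1% EV-depleted FBS, with cell-free medium processed alongside to measure the bovine background.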